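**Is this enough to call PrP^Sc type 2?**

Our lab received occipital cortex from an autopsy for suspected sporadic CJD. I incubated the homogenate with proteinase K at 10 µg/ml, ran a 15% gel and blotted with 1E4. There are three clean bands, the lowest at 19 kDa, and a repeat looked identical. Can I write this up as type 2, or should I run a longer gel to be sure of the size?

**Best answer:** The type is still open, and a longer gel will not settle it. You need to vary the enzyme dose.

One might expect gentle digestion to leave only longer fragments. With 1E4, however, type 1 brain can read 19 kDa at 5–10 µg/ml proteinase K (PK), and its usual 21 kDa band takes over only above 25 µg/ml. Largely PK-sensitive abnormal PrP can look similar, as can non-CJD brain, faintly, on overexposed film. Possibly 1E4 favors a short fragment that more enzyme destroys, although that is unproven.

1. Split the homogenate equally and incubate with 0, 5, 10, 25, 50 and 100 µg/ml PK at 37 °C for an hour.
2. Treat known type 1, known type 2 and non-CJD brain identically. Make parallel blots for 1E4 and 3F4.
3. Locate the doses where type 1 sits at 21 kDa, type 2 sits at 19 kDa and the non-CJD lane is empty. Make your call only there, normally from 50 µg/ml upward.
4. Track your band as the dose rises. If it stays at 19 kDa and shows with 3F4 too, that supports type 2. If it yields to 21 kDa, that supports type 1. Suspect a mixture only when both bands endure.
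5. If it fades around 25 µg/ml and 3F4 detects nothing, assign neither type. Look for PK-sensitive PrP^Sc by immunohistochemistry, PRNP sequencing, phosphotungstate enrichment with and without PK, or thermolysin histoblotting, always against non-CJD tissue. A five-step 1E4 ladder points instead toward variably protease-sensitive prionopathy.

Meanwhile, report the band size, antibody and digestion conditions with "type undetermined." Avoid even "provisional type 2," since pure type 1 could produce your blot.

The evidence for this shift is thin, and its frequency is unknown. Enzyme activity, buffer and tissue load may also move the thresholds, so let your own controls fix them.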